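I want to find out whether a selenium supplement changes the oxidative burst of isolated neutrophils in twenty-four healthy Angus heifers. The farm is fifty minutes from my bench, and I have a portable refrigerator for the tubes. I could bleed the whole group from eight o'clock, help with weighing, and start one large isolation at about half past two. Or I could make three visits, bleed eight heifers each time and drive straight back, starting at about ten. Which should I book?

A result from the single big day would understate the burst, and I could easily blame the heifers for what storage had done. My first tubes would be six and a half hours old. By six hours at 4°C, burst is already lower and viability after isolation has slipped from around 90% to around 80%. Treating both diets alike would still leave me comparing damaged cells.

The smaller visits get isolation going two hours after the first needle, inside the three-hour working limit, where viability drops by just a few points. I'll take four supplemented and four control animals each time, alternate them through the chute and note every bleeding and processing time, so neither diet waits longer. The refrigerator stays at a steady 4°C, with no tubes touching ice. Swapping between EDTA and ACD would gain me nothing.

To justify the long day, I would first need duplicate tubes from a few heifers, one processed immediately and one after the full trip and wait, to agree on burst and annexin V/propidium iodide staining. I'm booking the three visits.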